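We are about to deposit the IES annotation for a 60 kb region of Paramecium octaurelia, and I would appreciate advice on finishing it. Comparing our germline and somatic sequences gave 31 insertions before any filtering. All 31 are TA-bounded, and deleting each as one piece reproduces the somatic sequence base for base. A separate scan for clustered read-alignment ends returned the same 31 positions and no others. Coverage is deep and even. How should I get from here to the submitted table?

You can annotate these as 31 IESs using the ordinary single-deletion rule.

That rule causes trouble when two elements are separated by a tiny retained spacer and get aligned as one insertion. Cutting out the whole block then removes somatic bases, leaving a rejected candidate or a read-supported site with no call. In your region, every unfiltered insertion restores the somatic sequence and every read site is accounted for. There is nothing to retest as a pair.

1. Apply one coordinate convention throughout, and note any element with equivalent TA-bounded placements.
2. Report each length with one TA included, since the other stays in the somatic chromosome.
3. Give the germline interval, somatic junction position, read support and any overlapping gene for each entry.
4. Delete all the exported intervals from the germline sequence and compare the result with the somatic region, to catch off-by-one errors in the file.

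Describe the table as the precisely excised IESs detectable from somatic junctions in this region, and go ahead with the deposit.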